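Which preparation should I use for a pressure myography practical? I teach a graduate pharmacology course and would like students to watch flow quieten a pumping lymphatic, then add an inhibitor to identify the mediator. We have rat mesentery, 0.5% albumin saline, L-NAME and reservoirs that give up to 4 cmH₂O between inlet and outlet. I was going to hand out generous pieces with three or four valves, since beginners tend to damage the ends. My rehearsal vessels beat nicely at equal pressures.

Make sure the piece that ends up between the ties has only two valves. Most such segments slow visibly under your gradients, whereas longer ones usually carry on unchanged however carefully they were dissected. Their greater resistance probably keeps shear too low to release much nitric oxide.

After 45–60 minutes at 37°C and 3 cmH₂O, have students record at 3/3, 4/2 and 5/1 cmH₂O, inlet/outlet, for two minutes apiece. Allow up to ten minutes at 3/3 for amplitude to regain at least 75% of baseline. They can then repeat the run after 20–30 minutes with 100 µM L-NAME in the bath.

For anyone who can only mount a long piece, fill the lines, pipettes and lumen with albumin saline containing 1 mM L-arginine. That usually gives a clear, enhanced response. Those students need a separate, arginine-free vessel for the inhibitor, because the supplement often beats L-NAME and would mislead them into ruling out nitric oxide. Raising L-NAME to 1 mM just weakens the contractions.

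Rehearse both versions, as the supporting evidence is modest and rigs differ.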